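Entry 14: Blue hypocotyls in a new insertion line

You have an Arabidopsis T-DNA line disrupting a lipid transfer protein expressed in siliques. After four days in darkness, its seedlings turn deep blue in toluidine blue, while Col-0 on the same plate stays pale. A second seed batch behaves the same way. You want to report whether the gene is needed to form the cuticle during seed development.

Possible causes: The embryo never sealed, or it sealed and the barrier failed later, perhaps under the strain of rapid elongation. Seedlings cannot distinguish these, so stain the embryos themselves.

Action:
1. Tag opening flowers and harvest siliques of equal age from Col-0, your line and, ideally, a mutant with known embryonic leakage.
2. Select embryos that fill the seed but have not dried. Find that age by staining a Col-0 time series, and confirm that the mutant has kept pace. Wild type only starts excluding dye around mid torpedo, although its cuticle looks continuous by heart stage.
3. Dissect with fine forceps, discard injured embryos and load the rest into small baskets.
4. Immerse for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then rinse five times in tap water.
5. Photograph beside undyed controls. Score many embryos, keeping malformed ones separate, since a real defect may show in only about half.

Interpretation: Leaky embryos support a defect in seed development, whereas normal ones suggest later failure. If Col-0 turns blue, check staging and forceps damage first.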